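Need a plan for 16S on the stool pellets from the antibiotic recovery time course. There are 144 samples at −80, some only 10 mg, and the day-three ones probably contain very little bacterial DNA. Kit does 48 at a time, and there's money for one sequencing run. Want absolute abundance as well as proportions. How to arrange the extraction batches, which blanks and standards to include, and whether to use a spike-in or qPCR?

I'd run four batches of 36 samples and use 16S qPCR for absolute abundance. A spike-in corrects for extraction losses, but a single dose could swamp your day-three libraries.

1. Keep each animal's time course together, balance treatments across batches, and randomise positions. Practise on spare pellets first.
2. Weigh pellets frozen, aiming for 10 to 25 mg. Use one kit lot, identical bead beating and a 50 µL elution. Tubes cross-contaminate less than plates.
3. Add three extraction blanks, one whole-cell mock community and one pooled stool aliquot per batch, making 41 extractions.
4. Run triplicate qPCR against a standard curve, checking a tenfold dilution for inhibition. Report copies per gram, and multiply by proportions to estimate each taxon's abundance.
5. Amplify V4 for about 25 to 30 cycles, consistently across samples, with unique dual indexes. Include PCR blanks and a mock dilution series reaching day-three levels to show where contamination takes over.
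6. Sequence everything, including blanks, aiming for 30,000 to 50,000 reads per sample. Check library yields before pooling, while you can still repeat failures.

Screen for contaminants with decontam, and remove mitochondrial and chloroplast reads, which can dominate after antibiotics. Report samples indistinguishable from blanks as below the quantification limit, without interpreting their proportions.

If pilot recovery varies widely, add a whole-cell spike-in before lysis, scaled to expected load.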